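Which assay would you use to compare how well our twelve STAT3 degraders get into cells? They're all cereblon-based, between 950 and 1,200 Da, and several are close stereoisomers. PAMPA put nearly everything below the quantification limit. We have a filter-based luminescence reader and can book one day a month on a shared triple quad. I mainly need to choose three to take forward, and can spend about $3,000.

I'd use the NanoBRET cereblon target engagement assay, comparing live and digitonin-permeabilized cells. The permeabilized IC50 reflects binding, so the shift in live cells shows how well each compound reaches cereblon. That suits stereoisomers, which may differ in both affinity and uptake.

First check that your reader has roughly 450 nm bandpass and 600 or 610 nm longpass filters. A small kit, plasmid and consumables should be feasible within $3,000, but get a quote, especially if you need filters.

1. Transfect HEK293 cells with NanoLuc-cereblon, including DDB1 as the kit directs, and assay about 20,000 cells per well in white 96-well plates the next day.
2. Run eight-point, fourfold dilutions from 30 µM, solubility permitting, in duplicate. Include lenalidomide as a permeable reference, plus vehicle and no-tracer wells.
3. Read live cells after two hours, with the extracellular NanoLuc inhibitor. Read a parallel plate shortly after adding about 50 µg/mL digitonin, omitting that inhibitor. Use the recommended tracer concentration for each mode.
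4. Divide the live IC50 by the permeabilized IC50 and normalize to lenalidomide. Lower ratios mean better availability, though I'd treat differences under two- to threefold as ties.
5. Repeat the best six twice, then choose three on availability, live-cell potency and STAT3 degradation in your own cell line.

Use the triple quad day to check the finalists. Dose at 1 µM for two hours, wash with cold PBS and extract with acetonitrile containing an internal standard, including cell-free and time-zero wells to measure sticking. Keep stereoisomers in separate wells because their transitions will match. This is also your fallback if the reader is unsuitable, although it counts membrane-bound and lysosomal compound too. Caco-2 is worth buying only if oral absorption is the question.

Make dilutions fresh, since cereblon ligands can hydrolyze in medium. If any compounds are phosphonate prodrugs, allow longer for activation and check the released form's binding too.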